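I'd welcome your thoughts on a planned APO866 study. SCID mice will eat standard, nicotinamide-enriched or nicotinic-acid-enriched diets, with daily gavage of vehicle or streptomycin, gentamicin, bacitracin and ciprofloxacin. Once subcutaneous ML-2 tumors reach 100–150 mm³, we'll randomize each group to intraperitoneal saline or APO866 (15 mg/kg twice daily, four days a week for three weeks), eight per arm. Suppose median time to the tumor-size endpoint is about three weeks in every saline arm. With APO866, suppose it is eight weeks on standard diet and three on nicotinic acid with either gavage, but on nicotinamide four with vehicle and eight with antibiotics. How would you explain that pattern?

Your two supplements enter NAD synthesis by different routes. Nicotinamide needs NAMPT, which APO866 inhibits, whereas nicotinic acid bypasses it through NAPRT and the Preiss–Handler pathway. Mammals lack a nicotinamidase to convert the first into the second, but many gut bacteria have one, PncA.

One concern is that the antibiotics might slow tumor growth themselves. They would have to add about four weeks, yet every saline arm reaches the endpoint at three. They might instead increase APO866 exposure, but that should also extend the response on standard diet, which stays at eight weeks with either gavage. Neither fits an effect confined to nicotinamide.

Extra nicotinamide could also compete with APO866 at NAMPT. However, that would not require bacteria, so protection should persist under antibiotics. The full return to eight weeks suggests that competition contributes little.

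The likeliest explanation is that gut bacteria deamidate dietary nicotinamide to nicotinic acid, which is absorbed and replenishes tumor NAD, directly or through host-derived deamidated precursors. This cuts the drug's five-week benefit to one. Antibiotics remove the conversion and restore the benefit. Dietary nicotinic acid is already past the bacterial step, so it abolishes efficacy with either gavage, also showing that antibiotics leave the downstream pathway working. Standard diet evidently supplies too little precursor for appreciable rescue. To confirm this, you could measure plasma nicotinic acid and tumor NAD during treatment: antibiotics should lower both in nicotinamide-fed mice, but leave them largely unchanged in those fed nicotinic acid.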